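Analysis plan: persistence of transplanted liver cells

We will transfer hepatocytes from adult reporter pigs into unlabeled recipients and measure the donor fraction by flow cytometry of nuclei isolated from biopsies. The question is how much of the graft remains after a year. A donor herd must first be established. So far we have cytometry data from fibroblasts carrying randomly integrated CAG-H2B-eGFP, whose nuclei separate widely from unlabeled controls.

**Donor genotype.** We will not found the herd from the pilot cells. Wide separation on a cytometer says nothing about whether donors will reach adulthood. CAG-driven H2B-eGFP can be followed by disabling axonal degeneration in pigs aged three to five months, even after a normal infancy.

Donors will instead carry one copy of IRES-H2B-eGFP, placed by Cas9 between the ACTB stop codon and its native polyadenylation signal, with no added promoter. This arrangement labels tissues broadly and supports healthy breeding stock. PCR with primers outside the homology arms must confirm both junctions and a wild-type allele.

**Measurement.** We expect fibroblast fluorescence to fall by about half. Because liver may differ, gates will be set using knock-in and wild-type liver nuclei. The donor fraction will be GFP-positive single nuclei divided by all DAPI-positive single nuclei.

**Herd release.** Protein excess is only the probable cause of disease, and no safe intensity is known. Release will therefore depend on normal gait in founders and progeny well beyond five months, whatever the cytometer reads.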